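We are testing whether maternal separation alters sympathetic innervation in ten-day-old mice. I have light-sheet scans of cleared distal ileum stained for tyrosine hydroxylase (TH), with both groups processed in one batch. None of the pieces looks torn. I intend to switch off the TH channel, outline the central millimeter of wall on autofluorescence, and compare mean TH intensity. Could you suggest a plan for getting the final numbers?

Before choosing that millimeter, reconstruct each segment's surfaces in 3D from both channels, with group labels hidden. Apparently undamaged ileum can lack its outer muscle and myenteric plexus, which would resemble nerve loss. Rotate each model to find exposed submucosa, and accept only stretches where both myenteric and submucosal plexuses are complete.

Keep TH switched on, or your outline may include brilliant mesenteric bundles that raise the mean. Trace these from outside and cut them away. Finally, remove lumen and mucosa, and divide the remaining raw TH sum by the remaining volume.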